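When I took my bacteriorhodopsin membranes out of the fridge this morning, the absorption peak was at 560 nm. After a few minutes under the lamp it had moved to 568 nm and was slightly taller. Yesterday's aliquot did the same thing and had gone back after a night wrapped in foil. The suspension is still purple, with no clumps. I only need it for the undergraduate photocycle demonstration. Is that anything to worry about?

No, that's normal light and dark adaptation, and it's a good sign that your bacteriorhodopsin is healthy. In the dark, its retinal settles into a mixture of all-trans and 13-cis forms that absorbs near 560 nm. Light converts this to almost entirely all-trans, which absorbs a little more strongly at 568 nm. It drifts back in darkness, and you can repeat the process many times.

For the demonstration, give the sample a few minutes under bright white or yellow light just beforehand, keeping it far enough from the lamp to stay cool. The all-trans form is the one that runs the proton-pumping photocycle, so this gives you the strongest, most reproducible signal. Repeat the illumination between groups so that everyone starts from the same state.

If you're using a flash, an absorbance of about 0.5 to 1 at 568 nm works well. Follow the M intermediate at 412 nm or the bleach and recovery near 570 nm, expecting recovery over roughly ten milliseconds at room temperature. That is too fast to see by eye, so the suspension will still look purple under the lamp. If your detector struggles to keep up, cooling the sample slows the cycle.

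Keep the stock in the fridge as before, and save one aliquot in foil overnight so the students can measure the shift themselves.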